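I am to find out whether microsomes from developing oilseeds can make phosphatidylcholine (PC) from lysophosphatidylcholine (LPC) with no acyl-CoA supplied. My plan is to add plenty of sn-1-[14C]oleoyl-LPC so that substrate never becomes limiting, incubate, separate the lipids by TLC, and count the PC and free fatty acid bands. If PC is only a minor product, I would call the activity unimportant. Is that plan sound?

The word I need to question is "plenty". My conclusion rests on how the label divides between products, and the dose can change that. In safflower microsomes, oleoyl-LPC near the endogenous level gives mainly PC, while a large excess can give mainly free fatty acid. The high-dose evidence is thin, and neither the threshold nor the cause is known. For any other seed it is a risk to check, but I could end up dismissing transacylation because my own assay hid it.

So the job needs these steps.

1. I will measure the LPC already in the membranes and add about the same amount. For developing safflower, that means 4 nmol per 360 µg of protein in 0.1 M phosphate, pH 7.2, at 30 °C for up to 16 minutes.

2. At fixed protein, I will compare my planned dose with 1 and 10 times the pool, including a heated-membrane blank. If I cannot measure the pool, I will try 10 and 100 nmol/mg. Every reaction must stop while substrate remains.

3. I will develop the plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, and develop it fully in heptane/diethyl ether/acetic acid (70:30:1). That resolves diacylglycerol (DAG), which can hold about a quarter of the product label.

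4. I will count LPC, PC, DAG and free fatty acid. The DAG probably comes from new PC, but since that is an inference, I will give totals with and without it.

5. I will digest the PC with phospholipase A2 and look for substantial sn-2 label before calling it transacylation. Residual acyl-CoA would leave the label mostly at sn-1.

Matching the pool dilutes my label about twofold. Corrected amounts will be estimates, since they assume that added and native LPC mix fully and react alike.

If the split holds steady across doses, I will keep my generous dose. If it moves, I will work near the pool and report the dose dependence.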